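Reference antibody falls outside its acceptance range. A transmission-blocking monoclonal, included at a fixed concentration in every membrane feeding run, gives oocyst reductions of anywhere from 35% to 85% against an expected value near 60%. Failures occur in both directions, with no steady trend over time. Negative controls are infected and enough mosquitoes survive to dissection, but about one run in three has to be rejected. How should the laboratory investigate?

The likeliest explanation is an acceptance range narrower than the assay's precision allows. Oocyst counts are highly overdispersed, and partial inhibition is measured imprecisely. With 20 mosquitoes per group and a standard deviation about equal to the mean, a true 60% reduction can read anywhere from roughly 25% to 80% through sampling alone. Failures in both directions without a trend fit this, and argue against steady antibody decay.

Start with existing records, including rejected runs. Express each result as the log ratio of antibody to control means, bootstrap the individual counts, and compare the expected scatter with that observed. If they are similar, the limits or sample sizes need changing. Also plot results against control intensity, since low counts make estimates unstable and heavy infections can lower apparent inhibition. Then look for clustering by operator, aliquot, serum lot and feeder position.

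Any excess scatter most likely comes from differences between cups. Check that every feeder holds 37 °C, resuspend the blood before each loading, randomise loading order, remove unfed females, and hold all cups under the same temperature and lighting. Darkness in the hours around the feed can raise oocyst counts, at least in An. coluzzii, so uneven covering could shift the result either way. Next consider dosing, because small errors matter on the slope of the inhibition curve. Use single-use aliquots, avoid pipetting very small volumes, and keep the serum pool and complement treatment constant.

To separate these causes, run three control cups and three reference cups from one antibody dilution, counted blind, on three occasions. Disagreement within runs beyond sampling error implicates feeders or handling. Agreement within runs but shifts between them implicates antibody preparation or the culture, and feeding two independently prepared dilutions together will distinguish those.

For routine use, include at least two control and two reference cups, and set limits on the log scale from about 20 runs. If the midrange reference remains too noisy, base acceptance on a concentration giving over 90% reduction plus a minimum control intensity, and chart the 60% dose to monitor sensitivity. Fix the new criteria before applying them.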